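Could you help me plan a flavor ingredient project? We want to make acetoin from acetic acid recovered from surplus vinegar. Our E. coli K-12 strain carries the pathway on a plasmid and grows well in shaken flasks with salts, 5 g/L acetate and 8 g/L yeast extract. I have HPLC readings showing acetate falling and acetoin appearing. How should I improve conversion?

Replace the extract first, because it may be supplying nearly all your acetoin. An acetate-free control would reveal that, but cannot make the cells convert acetate.

Start with buffered mineral medium containing trace metals, 5 g/L acetate, B vitamins and one 0.88 g/L dose of aspartate, which supports growth with much less background. Try a host lacking ldhA and adhE, even with good aeration.

Run matched flasks without acetate, subtract their acetoin plus butanediol from your total, and divide by acetate consumed. This recipe comes from E. coli W, so test several aspartate doses in K-12, including zero.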